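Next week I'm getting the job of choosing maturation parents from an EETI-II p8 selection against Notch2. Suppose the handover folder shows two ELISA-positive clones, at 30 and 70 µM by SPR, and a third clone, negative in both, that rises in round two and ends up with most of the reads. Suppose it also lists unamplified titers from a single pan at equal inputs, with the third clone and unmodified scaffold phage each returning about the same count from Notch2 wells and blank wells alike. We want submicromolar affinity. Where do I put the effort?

I'll build on the 30 µM binder and set the abundant clone aside.

There is a circumstance in which I'd keep a clone that failed ELISA and SPR. With this scaffold and target, a sequence that takes over early can be a real but very faint binder whose descendants reach submicromolar affinity. With confirmed hits as weak as mine, that would justify a second lineage, provided that its phage came back in greater numbers with Notch2 than without, and in greater numbers than plain scaffold.

The folder already answers that. Inputs were equal, nothing was amplified, and the counts match across all four conditions. This clone meets neither requirement, and its share of the reads doesn't override the titers. I don't need to explain its abundance or repeat the pan to make my choice.

So the screen's verdict stands. The 70 µM clone goes into the freezer as a reserve, and I'll judge progress by SPR on folded synthetic descendants. My first task is to order mutagenic oligos for the 30 µM parent.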